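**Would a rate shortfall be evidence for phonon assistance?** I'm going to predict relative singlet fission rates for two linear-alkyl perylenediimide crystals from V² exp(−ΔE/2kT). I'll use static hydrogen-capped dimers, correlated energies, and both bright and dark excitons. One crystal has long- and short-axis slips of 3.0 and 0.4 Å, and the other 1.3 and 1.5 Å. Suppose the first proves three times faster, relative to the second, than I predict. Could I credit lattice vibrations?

**Best answer:** An overlooked dark exciton is the familiar explanation for a low prediction, but you are evaluating both combinations. What remains is that you would infer new physics from the gap between a real material and a stripped-down model. That gap contains everything left out, including outlying atoms that are unimportant within a molecule but press against the next one. Taking a ratio helps only if the omission affects both samples alike.

Here it probably doesn't. Your first crystal has the offsets that place alkyl hydrogens over the neighbour's π system, while the second should keep them away. Because the rate goes as V², underestimating the first coupling by a factor of 1.7 would account for your entire threefold discrepancy. You could be attributing to vibrations something present in a motionless crystal.

That is within reach of the side chains. In this kind of packing they can change V by up to about twofold, although excitation energies move by only about 0.05 eV or less. The contact explanation is inferred from geometry, and the coupling can rise or fall, so you will have to calculate the effect.

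Locate the chain atoms nearest the partner's core and keep everything out to them, which means ethyl or longer. Methyl won't do. Leave the stacking and chain orientation as in the crystal, compare V with the full-chain value at one manageable level, and extend the cap until they match. Then recompute the ratio, and pursue vibrations only if a discrepancy survives well beyond the residual capping error.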